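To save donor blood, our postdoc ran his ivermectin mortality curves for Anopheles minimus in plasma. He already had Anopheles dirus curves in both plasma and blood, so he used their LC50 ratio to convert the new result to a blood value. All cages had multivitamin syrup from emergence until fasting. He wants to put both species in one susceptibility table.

Reusing a conversion factor assumes that both species respond alike, and here it enlarges the error. Relative to whole blood, plasma weakens ivermectin's killing of An. dirus but strengthens its killing of An. minimus. He should measure each directly in fresh whole blood.

For those repeats, he should allow vitamins only during the first 48 hours after emergence, then supply 10% sucrose. Prolonged supplementation inflates the An. dirus LC50. A brief course avoids most of that and may improve control survival, which a sucrose-only cage will help him check.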